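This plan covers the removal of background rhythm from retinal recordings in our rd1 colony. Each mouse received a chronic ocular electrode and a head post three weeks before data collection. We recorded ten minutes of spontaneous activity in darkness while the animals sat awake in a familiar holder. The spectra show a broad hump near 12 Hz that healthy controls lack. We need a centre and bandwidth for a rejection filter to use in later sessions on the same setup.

We will take the filter settings directly from these recordings. Measured values can mislead when mice are under urethane, which makes the rd1 peak slower and narrower than it is under ketamine/xylazine. Our mice were awake and weeks past surgery, so no anaesthetic was acting on the retina and nothing needs repeating.

We will average artefact-free spectra and fit log power as an aperiodic background plus Gaussian peaks. The filter will sit at the median centre. Its bandwidth will be the median full width at half maximum (2.355 standard deviations), widened to cover the spread of centres.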